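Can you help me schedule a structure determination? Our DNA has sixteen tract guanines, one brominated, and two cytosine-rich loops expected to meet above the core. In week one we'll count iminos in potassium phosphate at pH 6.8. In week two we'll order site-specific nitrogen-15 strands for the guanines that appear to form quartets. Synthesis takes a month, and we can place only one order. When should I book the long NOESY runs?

Everything in that calendar hangs on one early count, made beside groups whose protonation may be fluctuating. Fluctuations at an intermediate rate can make nearby nuclei undetectable while leaving the rest of a spectrum looking convincingly complete.

If your loop cytosines pair and stack, the quartet below could lose all four imino signals at pH 6.8, probably through protonation exchange in the pair. There is only one fold to go on, but the cost would be high: you would buy labels for three quartets and collect NOEs under conditions that hide the fourth.

Give week one to a titration. Fold a single sample, then record at 25 °C near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4 without annealing again. Don't swap this for a low-temperature day, which may leave the loops still exchanging. Verify from the aromatic signals that the fold and its population hold, and count by area at the strongest point, probably below pH 6. Base your order on that count. Book the long runs for about week seven, at that same pH, and use the labels and cyclic H1–H8 NOEs to confirm each quartet.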